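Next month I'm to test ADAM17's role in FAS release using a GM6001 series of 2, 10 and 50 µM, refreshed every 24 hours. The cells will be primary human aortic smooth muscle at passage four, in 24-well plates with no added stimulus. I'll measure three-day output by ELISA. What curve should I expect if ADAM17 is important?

This design asks a dose series to expose an enzyme's contribution to prolonged baseline turnover. Raising a dose doesn't demonstrate that the reaction has been stopped, so a shallow curve can occur even when the target matters.

Shallow is what I should expect here, and I could easily misread it as clearing ADAM17. For reasons nobody has established, ADAM17-dependent FAS shedding in these cells responds only weakly to daily GM6001, even at my top dose. BB-94 is no cure.

The curve therefore can't rule ADAM17 out. I'll settle the matter with two stable lentiviral knockdowns against a non-targeting control, checking protein loss at zero and 72 hours. Nonlethal overexpression of TIMP-3, compared with TIMP-1 and TIMP-2, will be my cross-check. If both knockdowns lower FAS per cell, ADAM17 stays, however flat the curve.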